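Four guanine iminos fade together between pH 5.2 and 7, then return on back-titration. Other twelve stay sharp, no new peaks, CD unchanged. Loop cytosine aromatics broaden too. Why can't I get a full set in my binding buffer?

Most likely a cytosine pair stacked on one outer tetrad is switching between C·C+ and neutral C·C. Pairing raises cytosine's pKa, and exchange on the microsecond to millisecond timescale can broaden all four neighbouring iminos away with the tetrad intact. Unchanged CD and no new peaks argue against refolding, although fraying and faster water exchange remain possible.

At pH 5.2 and 5 °C, look for a C+ imino near 15 to 16 ppm and downfield aminos around 9 to 10 ppm, moving your excitation maximum to cover them. A mobile pair may show neither. Then run a NOESY at pH 7. If those four guanines keep their H8 stacking contacts, the layer is probably still there. Losing them could mean opening or just H8 broadening. Also take a folded aliquot to about pH 9.4 without reannealing. Iminos that return support protonation exchange, though absence proves nothing.

In binding buffer, try 5 °C with jump-return and no presaturation. Reduce phosphate or Tris to 5 to 10 mM, since both catalyse water exchange, while keeping potassium constant. Neither may help here, as loop motion can persist in the cold.

If that fails, assign at pH 5.2, transfer the assignments in steps of about 0.3 pH units, and follow binding with the twelve iminos plus the four H8s. You could also work at the highest pH that shows all sixteen, provided the affinity is similar. Watch for the missing peaks as you add ligand, because stacking on that face may bring them back.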